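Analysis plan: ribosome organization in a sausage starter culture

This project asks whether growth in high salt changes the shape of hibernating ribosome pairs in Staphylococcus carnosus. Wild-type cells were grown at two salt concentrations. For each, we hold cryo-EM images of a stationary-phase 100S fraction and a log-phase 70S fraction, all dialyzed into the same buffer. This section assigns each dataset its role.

All four datasets will be searched for dimers, and none will serve as a negative control. This species has long-form hibernation promoting factor (HPF), whose dimers probably let collected 70S ribosomes join into true 100S particles. Since evidence across species is lacking, we will tally dimers (D) and monomers (M) manually and report 2D/(2D+M) per grid, without inferring cellular levels. Pairs with a repeatable 30S–30S junction will enter joint classification, tagged by fraction and salt condition. Background will be measured using an hpf deletion strain.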